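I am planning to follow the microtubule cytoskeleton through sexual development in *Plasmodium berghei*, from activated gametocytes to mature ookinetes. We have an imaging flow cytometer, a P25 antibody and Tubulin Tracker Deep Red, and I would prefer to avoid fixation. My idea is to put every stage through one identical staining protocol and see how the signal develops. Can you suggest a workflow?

What stands out is that your series ends with unfixed, mature ookinetes. They carry about 60 subpellicular microtubules yet largely exclude this nominally cell-permeant dye. Uniform direct staining would suggest that microtubules vanish just when the array is complete.

Stain samples up to 4 hours directly. At 24 hours, first expose cells to 250 µg/mL lysophosphatidylcholine for 2 minutes and wash. Work in PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Label for 45 minutes at room temperature with the tracker at 1:2000 and Cy3 anti-P25, then identify ookinetes by P25, circularity and aspect ratio.

Experience differs between laboratories, so verify the benefit against an untreated portion. Run intermediate times both ways too, since nobody knows when the barrier appears.

Expect a peripheral signal in only a subset, and state its proportion. Describe development through patterns, such as a focus giving way to an array, because unequal access makes brightness a poor measure of polymer. Any apparent loss needs fixed-cell immunofluorescence or electron microscopy.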